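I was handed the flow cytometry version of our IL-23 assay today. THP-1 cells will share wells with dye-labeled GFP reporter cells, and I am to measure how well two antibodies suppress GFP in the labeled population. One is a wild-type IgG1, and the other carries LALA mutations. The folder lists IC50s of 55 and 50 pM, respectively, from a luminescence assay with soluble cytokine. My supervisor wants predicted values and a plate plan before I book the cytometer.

My first thought was to leave LALA at 50 pM and predict something lower for the wild type, since it binds CD64 on THP-1 cells. But that assumes the new assay is equally demanding, and it could put both guesses about tenfold too low. My reporters will sit beside cells releasing fresh IL-23 for hours, which seems harder to neutralize than premixed cytokine, even at the same bulk concentration. Anchoring at the source roughly cancels that handicap. Reading by flow changes none of this.

So I will predict about 55 pM for the wild type and 500 pM for LALA, with a planning range of 250-1,000 pM for the latter.

1. I need new baselines on the cytometer, using antibody premixed with conditioned medium. If they differ from the folder, I will rescale to baseline for wild type and 5-20 times baseline for LALA.
2. My top dose should be 100 times the highest expected IC50, so I will make twelve threefold dilutions from 100 nM.
3. I will prime the THP-1 cells overnight in 10 ng/mL IFNγ and stain for CD64. Each well of a 96-well plate gets 250,000 producers and 20,000 reporters, then antibody together with 8 µg/mL R848.
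4. An antibody-free time course will locate the peak for harvesting. I expect around 16 hours, although GFP may lag.
5. I will fit four-parameter curves, require both plateaus, and average log IC50s across runs. My report needs each shift from baseline as well as the ratio between antibodies.
6. To test the cause, I will request reciprocal Fc swaps, which should matter only in co-culture. I will also check IL-23 transcripts for altered production and see whether blocking CD64 pushes the wild type toward LALA.

The evidence is narrow and the mechanism inferred, so I will label my predictions as range-finding estimates.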